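A worm biologist would expect halving an adequate ration merely to slow development. With heat-killed bacteria as food, larvae may stop maturing altogether, probably because heating leaves some essential nutrient with little margin.

Similarly, fly cells overproducing Hedgehog protein can secrete little in complete medium, because they run short of the cholesterol needed to finish it. In each case, apparently sufficient provisions fail under added pressure.

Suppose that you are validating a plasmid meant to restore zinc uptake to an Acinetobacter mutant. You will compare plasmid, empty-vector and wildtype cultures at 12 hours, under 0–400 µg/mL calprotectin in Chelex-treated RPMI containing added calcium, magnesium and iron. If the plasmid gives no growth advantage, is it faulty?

This assay also squeezes an already lean supply, so an unwatched ingredient may set the ceiling. Chelex, like heating, narrows the margin, and calprotectin, like overproduction, drains what remains. That includes manganese, which no zinc transporter can be relied on to replace. A good plasmid could thus be rejected. Experience elsewhere is mixed, so check before rebuilding it.

1. Make zinc the sole limiting metal in the main series, using 25 µM final manganese and no added zinc.
2. Include series with neither metal, 25 µM zinc, and both.
3. Confirm that wildtype outgrows the empty-vector mutant with manganese alone, and that zinc rescues the mutant.
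4. Only then judge the plasmid, by whether it closes the gap in the manganese-only series.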